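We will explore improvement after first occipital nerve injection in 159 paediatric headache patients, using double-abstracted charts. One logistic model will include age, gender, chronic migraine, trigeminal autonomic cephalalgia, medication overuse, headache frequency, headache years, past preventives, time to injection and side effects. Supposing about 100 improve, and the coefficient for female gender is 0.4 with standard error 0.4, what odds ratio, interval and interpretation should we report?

The direct reading is an adjusted odds ratio of exp(0.4), or 1.49, for improvement in girls compared with boys. The 95% interval is exp(0.4 ± 1.96 × 0.4), or 0.68 to 3.27, with p about 0.32. This gives no clear evidence of an association.

The main thing that could undo this is the size of the model. The smaller outcome group contains about 59 patients, giving roughly six per predictor. That can push coefficients somewhat away from zero, and a rare diagnosis such as trigeminal autonomic cephalalgia may be estimated poorly. However, the gender coefficient and its standard error are ordinary for this sample size, with no sign of separation. Modest shrinkage would move the estimate towards 1 and leave the interpretation unchanged.

The direct reading therefore holds. We will report: “Female gender was not significantly associated with improvement (adjusted odds ratio 1.49, 95% CI 0.68–3.27). This exploratory estimate is compatible with anything from about one-third lower to roughly threefold higher odds, so a meaningful difference is not excluded.”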